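Colonies on a plate of disinfectant-treated tap water are often all scored as mycobacteria. Yet other microbes survive the treatment, and in stagnant water they can make up most of the count, sending the wrong building to the top of a ranking.

Similarly, a caliper reading of a mouse cheek tumor includes the surrounding muscle. An almost tumor-free animal still registers a substantial volume, and the proportional difference between small and large tumors shrinks, however carefully one measures.

Both totals stay high when the target is nearly absent.

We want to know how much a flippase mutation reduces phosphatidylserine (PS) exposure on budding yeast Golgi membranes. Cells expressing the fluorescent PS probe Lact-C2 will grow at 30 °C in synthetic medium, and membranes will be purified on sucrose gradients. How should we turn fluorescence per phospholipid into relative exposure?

This is another total that could include bystanders and so overstate its target.

| Reading | Target | Extra |
|---|---|---|
| Colonies | Mycobacteria | Other survivors |
| Volume | Tumor | Muscle |
| Fluorescence | Exposed PS | Any PS-independent signal |

A severe defect could therefore look slight. Secretory vesicles have an unexplained, medium-dependent background, tentatively two-thirds of the normal signal in synthetic medium. Whether Golgi membranes share it needs checking.

Purify them also from PS-free cho1Δ cells expressing the probe, growing every strain in the same medium with 1 mM ethanolamine. Confirm that this control reads clearly below the parent. Then, assuming a common background and linear response, report (mutant − PS-free)/(parent − PS-free), with its uncertainty across independent preparations.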